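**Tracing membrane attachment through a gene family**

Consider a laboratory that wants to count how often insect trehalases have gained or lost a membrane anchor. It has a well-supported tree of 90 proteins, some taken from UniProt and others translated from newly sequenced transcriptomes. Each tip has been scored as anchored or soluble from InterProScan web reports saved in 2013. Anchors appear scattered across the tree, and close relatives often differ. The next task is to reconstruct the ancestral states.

A reconstruction treats every tip score as an observation, so the scores must be verified first. Around 2013, online InterProScan could report domains but omit transmembrane predictions for sequences identical to UniProt entries. Licensing was the reported reason, probably acting through stored matches that lacked TMHMM results. Novel sequences escaped the omission. In a mixed dataset, database membership can thus masquerade as repeated evolutionary change.

1. Recode as undetermined every negative from a sequence that might have matched UniProt. Include transcriptome sequences, since these can also be identical to existing entries.

2. Run TMHMM and SignalP directly on all the original proteins, retaining the archived domain matches. This step matters most, because it gives every tip the same test.

3. If only InterProScan is available, disable precalculated lookup and confirm that the installation includes both predictors. Where lookup cannot be disabled, change one residue in a working copy. Choose a conservative substitution away from termini, hydrophobic segments and catalytic motifs, and record it. Renaming the sequence has no effect. Keep the originals for alignments and trees.

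4. Submit a known membrane protein from UniProt in both unchanged and altered forms. Helices found only in the altered form show that the workaround is needed. This control is worthwhile because the evidence for the omission is limited, and versions may differ.

5. Inspect the termini against homologs and transcripts. A truncated protein can mimic anchor loss even when the predictor runs properly.

6. Score helices by position. One lying beyond the catalytic domain at the C-terminus supports anchoring, while one at the N-terminus may be a signal peptide. Assign "predicted soluble" only to complete sequences that were demonstrably tested and lack an anchor.

7. Reconstruct ancestral states from the corrected scores, entering unresolved tips as missing data. Gains and losses that appear only with the archived scores should be discarded.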